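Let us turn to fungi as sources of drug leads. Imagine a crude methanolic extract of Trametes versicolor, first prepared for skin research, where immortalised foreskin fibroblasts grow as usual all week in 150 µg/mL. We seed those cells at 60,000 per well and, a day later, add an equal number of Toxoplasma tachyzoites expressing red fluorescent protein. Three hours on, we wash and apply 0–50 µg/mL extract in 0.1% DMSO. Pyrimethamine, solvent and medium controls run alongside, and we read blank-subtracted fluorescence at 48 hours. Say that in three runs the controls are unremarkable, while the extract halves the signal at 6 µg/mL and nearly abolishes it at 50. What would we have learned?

Toxoplasma multiplies only inside host cells, and each new tachyzoite makes red fluorescent protein, so the signal at 48 hours reflects how far the parasite population has grown over several divisions. Because we allowed three hours for invasion and washed before treating, we are mainly measuring growth after entry.

This dependence on the host makes us ask whether the extract could lower the signal simply by harming the fibroblasts. For that to explain our curve, they would have to be substantially impaired by 6 µg/mL within two days. Yet these same cells grow normally for a week in 150 µg/mL, which is 25 times that concentration and three times our highest dose. Host toxicity is therefore not a credible explanation. The solvent control shows that 0.1% DMSO is not responsible, and pyrimethamine confirms that the assay detects inhibition.

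We have learned that the extract reproducibly and selectively inhibits Toxoplasma growth in culture, with a half-maximal concentration of about 6 µg/mL and nearly complete inhibition at 50 µg/mL. Since the concentration needed to halve host growth lies above 150 µg/mL, the selectivity index exceeds 25. These figures describe a mixture, whose active components and targets remain to be identified. We have a promising starting point for a drug lead, and would now fractionate the extract, following the activity with the same assay.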